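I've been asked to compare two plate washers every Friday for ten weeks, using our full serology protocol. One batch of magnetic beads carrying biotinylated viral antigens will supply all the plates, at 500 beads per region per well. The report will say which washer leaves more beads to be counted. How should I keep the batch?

Ten weeks is a long wait for a prepared protein, and proteins can rearrange or decay even when cold. Chilling doesn't stop neutrophils dying in cattle blood within hours, either. On refrigerated beads, antibody signals can wander in either direction over weeks, probably through antigen instability, and biotinylated antigens are especially prone. For measuring antibodies, I would freeze single-use aliquots at −80°C right after coupling.

But I'm counting beads. The reader recognises them by their internal dyes, and the washer holds them by their magnetic material. The antigens may well change without affecting either property. I'll refrigerate the batch in the dark, load both plates from one well-mixed suspension each Friday, and compare the counts.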